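Dear colleague,

A cell biologist would naturally expect an inhibitor of the signalling protein Rho to lower total Rho activity. Yet in blood vessel lining, DLC1 blocks activation at the bottom membrane while the total holds up, because Rho remains active elsewhere. Totals are poor witnesses to changes confined to one part.

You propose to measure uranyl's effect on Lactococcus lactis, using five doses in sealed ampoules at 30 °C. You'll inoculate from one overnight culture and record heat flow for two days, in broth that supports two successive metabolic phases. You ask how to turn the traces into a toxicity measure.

Your curves have distinguishable parts too, and the quiet ones could conceal the rest. The second phase is your bottom membrane: a whole-run average would dilute its change, and the early rate omits it entirely. In a lactic acid bacterium, uranyl can barely touch early growth while raising the second phase's half-saturation constant roughly tenfold and its maximal rate about threefold. You could wrongly call it harmless.

Isolating that phase isn't enough, since lower affinity and higher maximal rate partly cancel. Plot heat flow against cumulative heat, segment it by its peaks, and fit each phase for maximal rate r0 and half-saturation constant Hf. Calculate x = Hf,control/(Hf,control + Hf,dose) and y = x·r0,dose/r0,control. Report both for every phase. The control sits at (0.5, 0.5), and sideways movement reveals compensation.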